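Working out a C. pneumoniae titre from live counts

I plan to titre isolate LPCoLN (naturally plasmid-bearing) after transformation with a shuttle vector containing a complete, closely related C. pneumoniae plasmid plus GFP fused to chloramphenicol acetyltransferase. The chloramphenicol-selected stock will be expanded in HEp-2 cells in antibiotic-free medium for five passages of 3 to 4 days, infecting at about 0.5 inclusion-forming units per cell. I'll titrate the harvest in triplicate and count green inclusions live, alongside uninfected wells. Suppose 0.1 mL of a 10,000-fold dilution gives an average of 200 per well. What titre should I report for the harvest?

Counting green inclusions gives the total titre only if nearly all the bacteria still carry the reporter. Five passages without chloramphenicol allow roughly 40 to 50 generations, so plasmid loss is worth considering. To hide even a fifth of the inclusions, loss would have to run at about 0.5 percent per generation, or cells lacking the vector would need a sustained growth advantage. Your vector carries a complete chlamydial plasmid, including its replication and partitioning functions, and these plasmids are normally maintained very faithfully without selection.

Residual native plasmid could compete with the vector and yield non-fluorescent descendants. However, establishing transformants under selection usually displaces the incompatible resident plasmid, so little competition should remain in your stock. Neither mechanism is likely to cause an undercount large enough to matter.

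The calculation is 200 inclusions multiplied by 10,000 and divided by 0.1 mL. Provided that 200 is the whole-well count and the uninfected wells are blank, report 2 × 10⁷ inclusion-forming units per mL, stating that it was measured by live GFP counting.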